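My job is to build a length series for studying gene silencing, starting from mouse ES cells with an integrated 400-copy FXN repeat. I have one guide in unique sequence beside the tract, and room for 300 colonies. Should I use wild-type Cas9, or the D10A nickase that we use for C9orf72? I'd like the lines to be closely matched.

The gentler option owes its reputation to a different repeat. How a tract responds to damage can depend on its motif, for reasons still unknown, so gentle may also mean ineffective. Nicking should spare my flanks, but at FXN it may produce no longer alleles, and I'd have no series.

I'll take wild-type Cas9. A neighbouring double-strand break can add 100–240 copies in roughly 3% of FXN clones, while most keep their length. That estimate is shaky, and labs disagree, so I'll check it on the first plate. I'll deliver 120 pmol of protein with 230 pmol of guide to two million cells, and verify gains with long reads. Because cut-site indels could affect silencing, I'll sequence the flanks and keep cut but unexpanded siblings as controls.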